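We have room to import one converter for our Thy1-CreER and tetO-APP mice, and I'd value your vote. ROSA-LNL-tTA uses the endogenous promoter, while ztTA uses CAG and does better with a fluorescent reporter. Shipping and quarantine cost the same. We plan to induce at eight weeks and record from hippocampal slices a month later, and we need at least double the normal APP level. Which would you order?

People usually ask first about tamoxifen deaths, but the heaviest losses are in old mice, and at eight weeks a routine tolerability pilot should cover that.

I'm more concerned that your comparison rests on credentials earned outside the system you mean to build. Promoter strength describes one link, and a reporter tests a different chain. Since the final product needs every link to hold, changing partners can turn the apparent winner into a complete failure. The best guide is the closest fully assembled system.

For you, that means neuronal CreER, converter and tetO-APP together. Choosing on fluorescence could cost you several generations of breeding and leave you comparing slices that all contain the same amount of APP.

Order ROSA-LNL-tTA. In this kind of cross it gives two to three times endogenous APP in cortex and hippocampus, which meets your target, whereas ztTA can give no detectable cortical transgene at all. The reason is unknown, and the evidence covers one laboratory and one responder, so I wouldn't assume the same ranking with constitutive Cre or another tetO line.

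Allow for no expression in your own colony until you've seen a blot. Raise about four induced triples, and as many untreated triples, nontransgenics, responder-only mice and converter-plus-responder mice. Take hippocampus and cortex two weeks after tamoxifen. Use 6E10 with a positive control lysate to establish that human APP is there, and Y188 to see whether the total reaches twice the nontransgenic level. Then breed the recording cohort.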